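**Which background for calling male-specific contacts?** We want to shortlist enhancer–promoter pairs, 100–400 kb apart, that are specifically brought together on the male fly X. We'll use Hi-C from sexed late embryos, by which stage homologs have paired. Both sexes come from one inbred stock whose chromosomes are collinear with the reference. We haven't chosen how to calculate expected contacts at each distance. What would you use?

**Best answer:** Rearrangements posing as loops are the usual fear, but your collinear stock takes care of that.

I would look instead at the fact that one sample contains two objects in contact and the other contains just one. When two things constrain each other, separating them can alter the whole shape of each. A background taken from the pair may then be wrong for the individual, even after you deduct the partner's share.

Your pair is the two female X chromosomes. Removing contacts between them would give a steeper expected curve, whereas the real male X decays more slowly. Against either a raw or a subtracted female background, distant sites would tend to look enriched in males, and your shortlist could fill with ordinary contacts.

Losing a homolog apparently lets the remaining fibre flex more and make relatively more mid- and long-range contacts. The flexibility is inferred, but simulations predict the flattening with no change in chromatin state, and equal coverage won't remove it.

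So give the single X its own background. Downsample raw X cis counts to the same total in both sexes, and balance each separately, excluding the first two diagonals. Take the median at each separation within each sex, stratified by chromatin state, and compare candidates by their enrichment over those curves. If you also want to interpret the broad shift, simulate the same chromosome with and without homolog tethers, letting it refold, and check whether the measured shift extends to inactive chromatin, as an effect of lost pairing should.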